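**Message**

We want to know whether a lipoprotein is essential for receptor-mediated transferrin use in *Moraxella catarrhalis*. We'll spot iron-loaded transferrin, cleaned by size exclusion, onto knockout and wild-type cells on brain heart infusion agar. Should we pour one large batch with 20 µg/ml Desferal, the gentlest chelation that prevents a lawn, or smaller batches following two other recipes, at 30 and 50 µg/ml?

**Reply**

Most people would ask about free iron carried over from loading, but your column takes care of that.

Consider instead that you are disabling one thing and asking only whether the outcome survives. When two mechanisms can each maintain it, losing either seems harmless. The adhesion protein vinculin, for example, is latched shut by two contacts, and stays effectively closed when just one is weakened.

Your second latch is a receptor-independent supply, probably iron that even purified transferrin gives up on the plate. At 20 µg/ml, cells without the essential receptor TbpA match wild type. Your lipoprotein could be equally essential, and you would write it off.

Pour the 30 and 50 batches, and include a *tbpA* knockout on both. Its failure beside vigorous wild type is what validates a concentration, whereas the absence of a lawn does not. If your mutant fails at both, complement it to confirm the requirement. If it fails only at 50, suspect an accessory role, as with the iron transporter CopB.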